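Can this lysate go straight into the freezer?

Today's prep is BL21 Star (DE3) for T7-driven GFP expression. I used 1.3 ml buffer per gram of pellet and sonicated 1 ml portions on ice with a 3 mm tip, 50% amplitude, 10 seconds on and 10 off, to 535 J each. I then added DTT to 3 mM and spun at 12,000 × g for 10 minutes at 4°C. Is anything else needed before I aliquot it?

You can aliquot and flash-freeze it now. The time to add a step with this strain is after excessive sonication, around 1,070 J/ml on your setup. Extract loses activity at that dose, and run-off, meaning an hour at 37°C followed by another spin, helps bring it back.

You delivered 535 J to 1 ml, which is right by the optimum of about 540 J/ml, so you have no such loss to repair. BL21 Star lysed this way supports T7 expression well with the usual direct freeze.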